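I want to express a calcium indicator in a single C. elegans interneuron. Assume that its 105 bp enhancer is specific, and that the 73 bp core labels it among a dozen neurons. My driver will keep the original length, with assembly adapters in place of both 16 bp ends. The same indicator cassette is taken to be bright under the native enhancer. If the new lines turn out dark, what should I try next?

Most people would blame the indicator's low resting fluorescence, but its brightness under the native enhancer argues against that. I would look at the step from "works without this sequence" to "works with something else there". Shortening and rewriting create different arrangements of DNA. And because activators and repressors can be crowded into a small element, a fragment may owe its activity to a balance that the longer version doesn't share.

A core that labels a dozen neurons has already departed from the original. Your adapters then alter both ends in a way that the truncation never tested. Treating them as neutral could send you through rounds of indicator optimisation with a driver that is switched off.

Flank substitution can abolish expression even when flank deletion leaves it, with every base of the core intact. We don't know why, or how commonly. Your first move should be to restore both native 16 bp ends and put the adapters outside the complete 105 bp. Compare several independent, marker-positive lines with the original native construct. The bare core is a poor fallback, since you want one cell.

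If you need to keep an adapter inside, replace and delete each end separately, as well as both together. Should each replacement silence the driver alone, an accidental repressor site becomes less likely. Check with a second replacement sequence, and leave native any end that tolerates neither.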